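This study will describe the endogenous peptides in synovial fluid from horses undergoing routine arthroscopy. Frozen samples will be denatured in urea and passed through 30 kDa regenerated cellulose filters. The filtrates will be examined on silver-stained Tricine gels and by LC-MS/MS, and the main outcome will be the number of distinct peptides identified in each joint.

Extraction will begin with 6 M urea containing 0.05% RapiGest, applied for 30 minutes at room temperature before filtration. In acute wound fluid, omitting the additive lowers both band numbers and identifications, so a low count can understate a sample's contents. That finding may not extend to equine joint fluid, where urea could be sufficient. We will therefore first process replicate aliquots of one pool with and without RapiGest, comparing equal filtrate volumes. We will keep RapiGest for all joints unless urea alone matches or exceeds its peptide count.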